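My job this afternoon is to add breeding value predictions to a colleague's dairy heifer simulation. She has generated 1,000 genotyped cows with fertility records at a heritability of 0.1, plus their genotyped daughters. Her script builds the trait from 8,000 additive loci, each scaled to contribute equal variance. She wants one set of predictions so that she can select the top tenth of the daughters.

Eight thousand equally contributing loci means that no marker region will stand out. I would try a tuned random forest if there were about 50 QTL, because trees can then focus on the few large ones and beat GBLUP, particularly with small, noisy reference sets like hers. That concentration is absent here, and spreading the variance hurts forests while barely affecting GBLUP. I will therefore build the genomic relationship matrix, fit ordinary GBLUP to the cows' records, and give her the hundredth-percentile ranks of the daughters so that she can keep the best tenth.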